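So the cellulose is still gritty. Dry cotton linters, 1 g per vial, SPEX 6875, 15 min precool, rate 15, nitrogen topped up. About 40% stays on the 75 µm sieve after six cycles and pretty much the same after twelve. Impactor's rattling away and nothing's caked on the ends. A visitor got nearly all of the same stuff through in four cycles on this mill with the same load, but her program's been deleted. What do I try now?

Try dropping the rate to 10, since a middle rate can grind finer than the maximum. At 15, the impactor may reverse before completing its stroke, so it rattles but hits weakly, which would explain why extra cycles don't help.

1. Run fresh 1 g loads at 10 and 15, keeping your precool and using four 2 minute cycles with 2 minutes of cooling between. If 10 wins but falls short, try 8 and 12, then lengthen the cycles to 3 or 4 minutes at the best rate.
2. If rate makes no difference, examine the oversize under a microscope. Fibre tangles may just need brushing through or wet sieving in ethanol. Warm vials before opening, since condensation encourages clumping.
3. If the particles are solid, try 0.5 g with another vial and impactor, and lengthen the cooling to 3 minutes.

Ask the visitor for her rate and sieving method too, as they may be in her notebook.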